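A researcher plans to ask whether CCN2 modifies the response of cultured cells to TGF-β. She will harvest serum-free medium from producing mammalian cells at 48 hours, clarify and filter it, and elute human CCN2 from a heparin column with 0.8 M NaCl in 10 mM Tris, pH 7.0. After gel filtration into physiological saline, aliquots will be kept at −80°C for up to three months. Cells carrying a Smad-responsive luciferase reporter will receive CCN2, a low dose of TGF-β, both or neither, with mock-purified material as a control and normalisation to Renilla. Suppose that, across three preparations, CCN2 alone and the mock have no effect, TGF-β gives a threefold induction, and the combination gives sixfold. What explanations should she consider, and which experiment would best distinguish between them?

CCN2 has a protease-sensitive hinge, so it is worth asking whether fragments reach the cells. However, proteolysis is negligible at −80°C, and three months in single-use aliquots should be harmless. Any clipping is likelier during the 48 hours in warm medium, and gel filtration should remove much of that material. A blot of a thawed aliquot would confirm this.

TGF-β could also accompany CCN2 from the producing cells. Yet enough active contaminant to lift threefold to sixfold should give a signal alone, and it doesn't. Finally, dilute TGF-β sticks to plastic, so added protein could act as a carrier, but this is unlikely to matter if the assay medium contains albumin or serum.

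The likeliest reading is that CCN2 really potentiates TGF-β signalling, either by improving ligand delivery to receptors or by increasing the cells' downstream response. I would distinguish these with a full TGF-β dose–response, with and without CCN2, in albumin-containing medium, measuring Smad2/3 phosphorylation at 30–60 minutes alongside luciferase. Include mock and CCN2-immunodepleted material with TGF-β to confirm specificity. Better delivery predicts an early leftward shift with the same maximum, whereas unchanged phosphorylation with more luciferase points downstream. I expect a leftward shift that disappears on depletion.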